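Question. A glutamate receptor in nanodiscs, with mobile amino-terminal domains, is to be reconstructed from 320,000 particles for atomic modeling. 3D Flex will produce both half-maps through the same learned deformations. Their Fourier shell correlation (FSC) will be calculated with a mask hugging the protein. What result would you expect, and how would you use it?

Model answer. The two things being compared have a processing step in common, so a fault there could appear as agreement. Likewise, two video measures of ciliary activity can both look reassuring in dying tissue, since both read the same pixel changes, possibly from debris.

Here the deformations may correlate noise between halves. I would expect the masked FSC to look clean even so, if that noise lay mainly in the excluded solvent. It could therefore encourage overinterpretation.

I would examine the unmasked FSC to Nyquist. It may be normal, but a high-resolution rise absent from a conventional focused refinement would suggest overfitted background. I would then use the flexible map only to fit the amino-terminal domains, filtered distinctly coarser than the start of the rise, and refine the whole receptor against the focused map.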